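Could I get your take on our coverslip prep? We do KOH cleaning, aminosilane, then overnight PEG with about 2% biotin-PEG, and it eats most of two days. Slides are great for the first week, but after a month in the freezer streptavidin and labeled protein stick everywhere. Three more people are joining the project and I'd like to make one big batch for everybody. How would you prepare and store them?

Your chemistry sounds fine, since fresh slides work. I'd suspect moisture and air during storage, especially if a shared container gets opened cold. One big batch is reasonable if you package it in single-use portions.

1. Clean with KOH as usual, then silanize in racks using fresh aminosilane.
2. Warm the PEG esters fully before opening. Dissolve them immediately before use at about 100 to 200 mg/mL in fresh 0.1 M sodium bicarbonate, pH 8.5, keeping your 2% biotin-PEG, and incubate overnight in a humid box.
3. Rinse thoroughly and dry completely with nitrogen.
4. Put each coverslip, or a back-to-back pair, in a 50 mL tube with a pierced cap. Vacuum seal it in a bag with desiccant and store it dark at −20 °C, or −80 °C, avoiding frost-free freezers.
5. Let each bag reach room temperature before opening, and never refreeze.

Stored this way, they usually last two to three months, so I'd make that much and test one monthly with labeled protein.

For extra protection, do a second PEGylation just before use with 25 mM MS(PEG)4 in bicarbonate for 30 to 60 minutes. Ten minutes in 0.2% Tween 20 can also rescue marginal slides.

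If prep time remains the bottleneck, dichlorodimethylsilane with Tween 20 and biotinylated BSA takes only a few hours, though you should test it with your protein first.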